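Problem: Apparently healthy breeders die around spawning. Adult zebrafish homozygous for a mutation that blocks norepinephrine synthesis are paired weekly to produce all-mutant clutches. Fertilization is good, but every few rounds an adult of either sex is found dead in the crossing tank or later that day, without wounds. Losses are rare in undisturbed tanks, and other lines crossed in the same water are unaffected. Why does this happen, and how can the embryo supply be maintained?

The likeliest cause is the genotype itself. Adults lacking dopamine beta-hydroxylase (dbh) look healthy and are fertile, but sometimes die during or shortly after mating, possibly from sensitivity to stress. The mechanism is unknown, but fish that cannot make norepinephrine also lack epinephrine, so they may be unable to support the heart through netting, chasing and spawning. Low oxygen or cooling in a small static tank could add to this. A mock crossing with the divider left in helps separate handling and confinement from spawning itself, although deaths this sporadic make it quicker to address both.

The most dependable supply comes from heterozygous parents, which give 25% mutants, identified by genotyping after the experiment, along with sibling controls. Crossing mutants of either sex to heterozygotes gives 50% and puts only one parent at risk. Mutant mothers are needed only when maternal contribution must be excluded.

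If all-mutant clutches are essential, rotate a larger pool of breeders, resting each for two to three weeks, and collect eggs with a spawning tray in the home tank on flow. When fish must be moved, transfer them in water to a roomy, warm, aerated tank, limit pairing to about an hour and check them afterward. Avoid squeezing for IVF, since adult dbh mutants often die after the routine 0.16 mg/ml tricaine. Droxidopa can bypass a dopamine beta-hydroxylase block, but it would need piloting and could carry over into eggs.

Always keep the line itself as heterozygotes, and raise replacement mutants every few months. When fin clipping adults that could be dbh mutants, use 0.08 mg/ml tricaine from the first fish and watch each one recover.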